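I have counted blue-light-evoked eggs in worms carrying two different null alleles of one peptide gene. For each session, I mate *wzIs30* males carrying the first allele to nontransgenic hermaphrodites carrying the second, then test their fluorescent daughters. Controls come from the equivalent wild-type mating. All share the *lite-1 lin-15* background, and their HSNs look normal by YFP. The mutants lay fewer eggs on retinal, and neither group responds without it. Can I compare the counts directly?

Yes, you can. Such comparisons become doubtful when animals are homozygous for *wzIs30*, because two copies can disrupt HSN development, possibly more often in a mutant than in its control. Your animals inherit the transgene only from their fathers, so each has one copy, and you have seen normal HSNs in both groups.

Go ahead and compare eggs per animal, accounting for session. Report the difference with its confidence interval, along with latency and the fraction of nonresponders. A consistent reduction supports a role for the peptide in HSN-evoked laying.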